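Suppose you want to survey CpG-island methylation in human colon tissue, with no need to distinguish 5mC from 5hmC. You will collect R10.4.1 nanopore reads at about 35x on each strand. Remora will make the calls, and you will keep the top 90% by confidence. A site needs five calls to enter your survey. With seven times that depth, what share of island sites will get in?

Fewer will get in than that average suggests. Low-confidence calls are concentrated in islands, for reasons nobody yet knows, so filtering pushes sites there under five while overall coverage looks generous. You have to count. Apply one threshold to the whole genome, and tally each site's calls before and after. Then ask, context by context, how many sites had enough and no longer do. Set apart those that never had enough. If your islands lose few, report that and carry on. If they lose many, move to Rockfish, which discards no calls.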